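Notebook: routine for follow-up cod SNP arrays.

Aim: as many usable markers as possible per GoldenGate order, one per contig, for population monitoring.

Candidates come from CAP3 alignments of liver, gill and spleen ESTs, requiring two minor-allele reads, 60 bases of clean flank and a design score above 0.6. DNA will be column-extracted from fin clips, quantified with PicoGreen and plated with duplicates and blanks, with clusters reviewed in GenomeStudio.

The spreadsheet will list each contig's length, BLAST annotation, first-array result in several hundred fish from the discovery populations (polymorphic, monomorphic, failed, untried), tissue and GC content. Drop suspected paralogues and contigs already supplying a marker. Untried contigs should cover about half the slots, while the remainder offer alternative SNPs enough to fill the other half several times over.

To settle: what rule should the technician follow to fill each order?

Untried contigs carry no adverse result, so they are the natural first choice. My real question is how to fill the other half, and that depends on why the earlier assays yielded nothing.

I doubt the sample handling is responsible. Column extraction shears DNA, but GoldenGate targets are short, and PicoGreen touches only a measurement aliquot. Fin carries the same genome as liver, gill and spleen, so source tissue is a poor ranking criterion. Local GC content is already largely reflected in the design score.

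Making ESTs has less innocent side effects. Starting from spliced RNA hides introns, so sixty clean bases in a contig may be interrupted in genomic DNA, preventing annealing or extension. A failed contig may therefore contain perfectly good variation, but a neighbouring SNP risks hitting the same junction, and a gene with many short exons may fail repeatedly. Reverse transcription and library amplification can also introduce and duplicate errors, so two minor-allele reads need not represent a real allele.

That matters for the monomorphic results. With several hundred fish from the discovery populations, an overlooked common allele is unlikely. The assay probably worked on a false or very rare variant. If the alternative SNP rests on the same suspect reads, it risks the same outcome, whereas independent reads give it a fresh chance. Which fault, then, is more likely to follow me to a new site? An intron or a variant under an oligo is local, so moving away gives a largely fresh chance, and the failure says little against the alignment. Genes with many short exons may fail again, but one failure is weak evidence of that structure. A monomorphic result casts doubt on the alignment that supplies every other candidate in the contig. With only two minor-allele reads required, one pair of faulty reads or one rare haplotype can create several apparent SNPs, and even different reads won't help if the contig is misassembled. A design score cannot detect any of this.

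I therefore expect failed contigs to yield nearly as well as untried ones, and monomorphic contigs to risk more working assays with nothing to measure. The surplus of alternatives lets us be selective.

After the stated exclusions, the technician should take one SNP from each untried contig, then fill the remaining slots from failed contigs, choosing the best-supported SNP clear of the old oligo sites. Monomorphic contigs go in only when both groups run out, however good their design scores.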